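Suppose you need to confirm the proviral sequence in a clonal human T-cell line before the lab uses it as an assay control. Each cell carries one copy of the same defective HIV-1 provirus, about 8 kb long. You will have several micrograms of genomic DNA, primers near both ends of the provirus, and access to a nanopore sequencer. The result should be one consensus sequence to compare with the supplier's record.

1. Check how many kinds of template are present. Scarce, mixed-length HIV-1 proviruses tagged with molecular identifiers call for four ten-cycle PCR rounds with bead cleanups, which give enough DNA and retain long products. This line supplies one provirus in abundance, so there is no mixture to preserve.
2. Run one ordinary long-range PCR, because plentiful template needs no extra rounds.
3. Confirm the 8 kb band and clean the product, since leftover reagents interfere with library preparation.
4. Sequence it and compare the consensus with the supplier's record.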